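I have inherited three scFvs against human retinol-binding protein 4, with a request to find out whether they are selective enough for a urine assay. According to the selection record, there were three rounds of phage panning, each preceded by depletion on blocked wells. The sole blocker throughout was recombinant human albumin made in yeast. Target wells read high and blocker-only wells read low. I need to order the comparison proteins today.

My target is a lipocalin, so was there another lipocalin in the blocker? Milk would have supplied β-lactoglobulin, and I would have tested that first, since depletion doesn't guarantee that cross-reactive clones are gone. But this selection used only recombinant albumin, which has an unrelated fold. The usual panel will do.

I'll order two lipocalins found in urine, NGAL and α1-microglobulin, titrate them exactly like the target, and report Kd(homologue)/Kd(target). Albumin at the top concentration will check stickiness, and an unselected scFv will go against everything.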